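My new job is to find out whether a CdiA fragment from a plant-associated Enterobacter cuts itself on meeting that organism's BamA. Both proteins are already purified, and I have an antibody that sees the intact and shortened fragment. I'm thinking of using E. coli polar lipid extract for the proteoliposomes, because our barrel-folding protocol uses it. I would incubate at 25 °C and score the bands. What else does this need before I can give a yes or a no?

A product band arises when the fragment cuts itself in a mixture of receptor and membrane, so each lane tests the lipid as well as the proteins. With the E. coli EC93 fragment lacking its YP domain, BamA-dependent cleavage can be undetectable in polar extract but efficient in DMPC (14:0 phosphatidylcholine). Nobody knows why. For my pair that is a risk, and the lipids might rank differently. Our folding results cannot settle it, since folding is another activity.

I'll try DMPC first, alongside a shorter phosphatidylcholine, such as C12, and our extract. Each gets a preparation with BamA and one without, sampled at zero and four hours. That makes twelve samples and a day or two of work. The temperature must stay steady, since DMPC melts near 24 °C.

Wherever cleavage fails, I'll check BamA recovery, folding and orientation. If everything fails, I'll check the proteins and their binding. If empty vesicles do nearly as well, I'll change the lipid or temperature. I won't report a no until that screen is done.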